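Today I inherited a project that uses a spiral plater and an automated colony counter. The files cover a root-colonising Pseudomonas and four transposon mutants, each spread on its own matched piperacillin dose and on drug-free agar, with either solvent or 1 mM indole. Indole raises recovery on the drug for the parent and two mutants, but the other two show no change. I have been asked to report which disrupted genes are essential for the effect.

Calling those two genes essential could mistake a changed indole optimum for a lost response. However precise the counter is, it has seen only one indole dose, and matching piperacillin does not fix that.

I will replate both mutants and the parent at 0, 0.1, 0.25, 0.5 and 1 mM, with and without drug. Continued failure will mean trying 0.05 mM, 2 mM if tolerated, and flanking piperacillin levels. I cannot guess the direction, since the evidence is qualitative and mostly concerns P. aeruginosa with ampicillin.

Indole vapour protects, so I need one box per concentration, all counted at 24 hours. I will take log10 of each drug-to-control count ratio and subtract the solvent value. Bare plates become detection limits, toxic indole doses get flagged, and odd survivors get regrown without additives and rechecked for resistance.

If any dose reliably helps a mutant, its gene is not essential for the effect. I will report a requirement within this range only for a flat response that an intact gene copy repairs.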